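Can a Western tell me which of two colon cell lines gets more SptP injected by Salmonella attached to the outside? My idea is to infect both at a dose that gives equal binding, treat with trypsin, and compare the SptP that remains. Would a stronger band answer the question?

You could end up announcing more surface injection while overlooking a difference in invasion. Two rat carcinoma lines bind Pseudomonas about equally yet differ several-fold in uptake and protected ExoS. The cause is unresolved, but check for the same pattern with Salmonella. In parallel wells, antibody-label outside bacteria, fix, permeabilize and label all bacteria in another color. Those lacking the first color are internal. An injection claim needs essentially none in either line, plus matching binding and viability. Otherwise, publish the counts alongside "protected, cell-associated SptP" and leave the route open.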